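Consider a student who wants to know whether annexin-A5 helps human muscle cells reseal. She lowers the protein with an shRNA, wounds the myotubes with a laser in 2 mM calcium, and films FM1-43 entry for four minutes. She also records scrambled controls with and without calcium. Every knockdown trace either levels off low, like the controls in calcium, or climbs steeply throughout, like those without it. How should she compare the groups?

She should divide unrepaired cells by wounded cells in each group and compare these fractions across independent experiments. Partial knockdown sometimes leaves about half the traces unreadable, and one then maps the myotubes on a grid and counts those missing after an hour. Her traces all match one reference or the other, so the dye analysis can stand. Laboratories differ on how often ambiguity appears, so inspect each new batch. Should depletion ever prevent fusion, add the shRNA about eight hours into differentiation.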